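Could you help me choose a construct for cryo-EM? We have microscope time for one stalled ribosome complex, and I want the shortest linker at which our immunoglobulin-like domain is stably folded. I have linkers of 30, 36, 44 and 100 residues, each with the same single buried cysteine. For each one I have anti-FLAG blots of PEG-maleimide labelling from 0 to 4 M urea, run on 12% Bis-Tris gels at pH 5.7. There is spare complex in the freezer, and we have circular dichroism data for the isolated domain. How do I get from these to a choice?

Blots like yours come from chains that are still joined to tRNA, so each band's position reflects the RNA as well as the protein. Peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, even in SDS. If you measure at fixed heights, or discard the lower band as a fragment, you could distort the midpoints and choose the wrong linker. Settle the band assignments first.

1. Repeat each urea series without PEG-maleimide to find the peptidyl-tRNA in every lane.
2. After incubation, treat a portion of each sample with RNase A and run it alongside. If these form a level row at the free-chain position, the dip depends on the tRNA and should not be scored as cleavage or unfolding. Otherwise, check digestion, proteolysis and gel distortion. The shift has been seen in only one protein system, so establish its extent for each linker.
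3. Confirm that the cysteine lies outside the exit tunnel in every construct. Reuse your blots if the samples equilibrated for at least two hours at 10 °C, received 2 mM PEG-maleimide for ten minutes and were quenched with excess DTT.
4. Place boxes individually in each lane, checking that the species are resolved and the signal is linear. Calculate f = labelled/(labelled + unlabelled).
5. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], for baseline a, amplitude b and midpoint C. Fix m at the isolated domain's value, assuming the ribosome leaves it unchanged. Omit points above about 3 M unless you have verified ribosome integrity, which a surviving peptidyl-tRNA band does not prove.
6. Check that labelling of the isolated domain agrees with circular dichroism, and that the 100-residue construct approaches that stability.
7. Calculate the unfolding free energy, mC, and choose the shortest linker for which it comfortably exceeds about 3RT, which corresponds to roughly 95% folded without urea.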